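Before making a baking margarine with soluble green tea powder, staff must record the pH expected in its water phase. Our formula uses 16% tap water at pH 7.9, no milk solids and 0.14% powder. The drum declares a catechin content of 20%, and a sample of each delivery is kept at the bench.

1. Predict from the complete powder, because it may contain stabilising acid. Estimates from catechins alone can run two or more units high.

2. Divide dose by water fraction, since the powder dissolves there. This formula gives about 9 g/L.

3. Provisionally expect a pH just above 4, because tap water neutralises little acid.

4. Measure your delivery at that concentration in our tap water before recording a value. The provisional figure rests on one product, and brands may differ.

5. Verify on water melted out of the finished margarine and cooled, using an extract-free batch for comparison.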